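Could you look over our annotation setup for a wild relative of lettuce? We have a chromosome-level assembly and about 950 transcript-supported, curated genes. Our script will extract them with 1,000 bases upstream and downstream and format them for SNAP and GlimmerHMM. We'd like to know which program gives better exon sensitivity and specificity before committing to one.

The usual approach is to hand both programs the same export, but a shared flank length can handicap one of them. With 500 to 1,000 Toxoplasma gondii genes, SNAP loses up to about ten points on both your measures when given 1,000-base flanks instead of 250. That can erase the benefit of four times as many genes. GlimmerHMM's exon scores scarcely respond. The effect is established on one chromosome of that organism, so your plant needs its own comparison.

1. Reserve a chromosome, and draw three training samples from the curated genes elsewhere.
2. Export every sample with flanks of 250, 500 and 1,000 bases.
3. Correct wrong coordinates and repair rejected genes, because faults common to all exports can mask a difference.
4. Train both programs on all nine exports.
5. Score within the reserved chromosome's curated genes, requiring both ends of an exon to match.

Decide for each program separately. Adopt a length whose lead exceeds the variation among samples, and stay with 1,000 bases if none does.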